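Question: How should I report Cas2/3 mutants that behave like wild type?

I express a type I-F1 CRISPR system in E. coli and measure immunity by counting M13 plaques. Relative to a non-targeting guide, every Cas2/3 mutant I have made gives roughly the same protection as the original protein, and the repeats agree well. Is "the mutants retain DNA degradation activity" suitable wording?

Best answer: Run a plasmid transformation assay with a Cascade-only control before claiming that. Cascade can suppress M13 with no Cas2/3 present, so for now you can say only that plaques were reduced.

Transform each strain separately with a multicopy protospacer-plus-PAM plasmid and a non-target plasmid, then plate with inducer, selecting for all plasmids. Divide non-target by target colonies per microgram, using at least three independent repeats. Expect partial interference from Cascade and its guide alone. Provided wild type clearly beats that baseline, count only a mutant's excess over it as Cas2/3 activity.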